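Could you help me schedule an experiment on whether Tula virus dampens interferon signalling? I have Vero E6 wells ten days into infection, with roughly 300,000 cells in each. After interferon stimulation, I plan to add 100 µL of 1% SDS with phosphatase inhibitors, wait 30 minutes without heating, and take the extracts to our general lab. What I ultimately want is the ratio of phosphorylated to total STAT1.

Schedule an inactivation check first, because those extracts would probably still be infectious. SDS hits free hantavirus hard but can fail on cells. Try the milder 0.5% NP-40 for 30 minutes, treating it as promising but unproven. Apply it, inhibitors included, to your fullest infected wells at your minimum volume. Dilute and ultrafilter twice (100 kDa), culture on fresh cells for at least 7–9 days, and test supernatants by immunostained plaque assay. Saline-treated infected cells and virus-spiked, processed blank lysate must score positive, and every treated well negative. With biosafety approval, proceed to your STAT1 ratios.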